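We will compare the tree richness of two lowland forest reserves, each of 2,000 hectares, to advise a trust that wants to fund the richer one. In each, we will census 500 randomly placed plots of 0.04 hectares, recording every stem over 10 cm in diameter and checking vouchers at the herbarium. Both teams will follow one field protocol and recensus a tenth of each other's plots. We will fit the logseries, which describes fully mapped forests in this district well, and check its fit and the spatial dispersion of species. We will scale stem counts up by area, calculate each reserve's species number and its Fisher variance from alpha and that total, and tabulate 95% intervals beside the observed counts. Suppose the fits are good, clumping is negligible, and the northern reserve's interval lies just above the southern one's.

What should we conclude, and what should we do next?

The fieldwork leaves little to object to. Random plots guard against habitat bias, while vouchers and crossed recensuses should catch one team splitting species more finely. Clumping and poor model fit would be natural worries, but you have checked both, and the mapped forests support using the logseries at larger scales.

My concern is the interval. Each census covers 20 hectares, or 1% of its reserve. Putting the scaled-up stem total into Fisher's variance describes sampling variation as though you had counted all those stems and knew alpha. In fact, alpha comes from the small sample, and its error carries through to the extrapolated richness. A good fit does nothing to remove that error.

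For illustration, take 10,000 sampled stems and an alpha of 50. You would observe about 265 species and predict about 495 among a million stems. Fisher's variance is roughly alpha times the natural logarithm of two, giving a 95% interval of about 12 species either way. Yet sampling error in alpha alone contributes around 24 either way, and allowing for chance variation in how many rare species the reserve actually holds brings that to about 40. Two of your intervals would just separate at a gap of around 24 species, which could then easily arise between equally rich reserves. Your numbers will differ, but I am fairly confident the tabulated intervals will be much too narrow.

Do not yet tell the trust that the north is richer. Using the existing data, simulate whole reserves from the fitted logseries, sample 1% of each, refit, and use the prediction errors to build an interval for the difference in richness. Recommend the north on richness if that interval excludes zero. If it does not, as I expect, report that the north has the higher estimate but the survey cannot confidently rank them.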